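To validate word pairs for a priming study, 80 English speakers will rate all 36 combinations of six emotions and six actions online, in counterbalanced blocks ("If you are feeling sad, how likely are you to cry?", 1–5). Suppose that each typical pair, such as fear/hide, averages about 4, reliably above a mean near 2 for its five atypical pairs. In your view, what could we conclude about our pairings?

A participant reads an emotion, imagines or recalls it, and judges how likely an action would be. There is no need to actually feel sad or afraid, because the task draws on knowledge of what goes with each emotion, and that knowledge is stable over a few minutes of questions. By later blocks the participant has seen the actions repeatedly and may guess the intended matches or become less attentive. Counterbalancing spreads these effects across pairs, and careless responding would mostly shrink the contrast. Guessing could sharpen it somewhat, but recognising an intended match itself depends on the knowledge being tested. Neither plausibly creates a two-point gap on a scale spanning four points.

Some actions might also seem likely whatever the emotion. The fully crossed design handles this well, since each action serves once as a typical partner and five times as an atypical one. General preferences for particular actions therefore cancel in the overall comparison and cannot explain all six typical pairs coming out ahead.

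An average near 2 could still conceal one fairly plausible alternative, such as sad/hide. One pair rated 4 would require the other four to average 1.5, which is possible. That would affect the choice of an individual control item without overturning the typical versus atypical distinction, and the 36 cell means will show it directly.

The pairings can be considered validated for their intended purpose: English speakers judge each typical action considerably more likely, given its emotion, than the alternatives on average. The six typical pairs can go forward as related items, with low-rated combinations as unrelated controls, ideally keeping each word equally represented. The ratings establish judged typicality in the emotion-to-action direction, and whether this produces faster responses is for the priming study to determine.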